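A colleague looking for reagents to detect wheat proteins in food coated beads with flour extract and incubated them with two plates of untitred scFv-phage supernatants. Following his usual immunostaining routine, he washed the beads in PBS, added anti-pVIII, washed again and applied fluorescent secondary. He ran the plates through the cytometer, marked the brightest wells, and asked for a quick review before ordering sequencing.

His selection may partly reflect phage yield, because PBS leaves some nonspecifically bound phage behind to be stained. He should try adding 1 µg/mL anti-pVIII while the beads are still in supernatant, delaying any spin or wash until after an hour's shaking at room temperature. Competition from free phage probably removes excess antibody, and background can become lower and less sensitive to titre without hiding binders. This is unverified for flour extract, so he should compare both orders on serially diluted scFv-free phage, ideally including a known binder, and rescreen with whichever background varies least.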